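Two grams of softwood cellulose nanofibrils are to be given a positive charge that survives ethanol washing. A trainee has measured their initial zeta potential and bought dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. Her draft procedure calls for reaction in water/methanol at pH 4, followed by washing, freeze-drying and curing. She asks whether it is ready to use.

**1. She should react at pH 8 for 24 hours, but how?**

She first stirs about 120 mmol of silane in water at pH 8 for two hours. She then adds the fibrils and holds that pH for the day, stirring unheated in 2:1 water/methanol, before washing, freeze-drying and curing.

**2. Why abandon pH 4?**

Condensation is probably so slow there that the silane washes out before curing.

**3. What should she expect at pH 8?**

She should find a positive zeta potential even after ethanol washing, along with some aggregates.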